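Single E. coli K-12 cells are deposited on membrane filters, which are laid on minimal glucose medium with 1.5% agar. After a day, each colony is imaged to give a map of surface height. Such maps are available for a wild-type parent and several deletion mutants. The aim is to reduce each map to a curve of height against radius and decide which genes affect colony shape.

First rebuild the strains in a parent lacking the flagellin gene, *fliC*. The reason follows from what goes into a height map.

At radius r and angle θ, write the height of colony i as

hᵢ(r, θ) = H(r) + dᵢ(r, θ),

where H is the profile produced by growth from a fixed founder and dᵢ is the distortion from cell movement. Hard agar seems to guarantee dᵢ = 0. But the cells rest on the filter, where flagella can still propel them, plausibly through a liquid film. Each colony therefore acquires its own irregular outline.

Averaging over θ does not recover H, because it blends lobes with empty membrane and flattens the apparent edge. A small genetic effect can disappear in that variable blur.

Deleting *fliC* removes the cause and gives reproducible, axially symmetric colonies. Use that parent as the control. Keep the phase-variable adhesin genes *flu* and *fimA*, whose removal is unnecessary and could change H itself.

The gain in precision is unquantified, so image both parents at 24 hours. Check circularity, agreement between directions and overlap between replicates before comparing heights and slopes.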